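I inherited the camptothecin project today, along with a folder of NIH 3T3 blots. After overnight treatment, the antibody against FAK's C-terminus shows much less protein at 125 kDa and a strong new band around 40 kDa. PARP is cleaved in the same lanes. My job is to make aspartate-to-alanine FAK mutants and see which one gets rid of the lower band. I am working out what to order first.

Those mutants assume that the lower band comes from the upper one. But DNA damage can induce FRNK, FAK's separately transcribed C-terminal portion, while FAK disappears independently. Cleaved PARP cannot separate these possibilities, and endogenous FRNK would show up whichever mutant I expressed.

So I will first get FAK-null cells, check that their upstream disruption leaves FRNK's transcription unit intact, and treat them alongside matched controls. If the band appears there, it needs no parent, and I will check FRNK's unique first exon by RT-PCR. I will order mutants only if the band requires both FAK and caspase activity.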